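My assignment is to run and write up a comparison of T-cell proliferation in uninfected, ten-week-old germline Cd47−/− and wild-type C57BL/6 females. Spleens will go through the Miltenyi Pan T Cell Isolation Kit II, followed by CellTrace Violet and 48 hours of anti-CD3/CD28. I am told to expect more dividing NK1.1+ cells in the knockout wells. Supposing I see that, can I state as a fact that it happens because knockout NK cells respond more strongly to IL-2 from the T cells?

Pan-T preparations contain immature NK cells, which escape because they lack the cocktail's targets CD49b, CD11b and B220, and knockout preparations contain more. That much I can write without qualification.

The reason for the extra division needs softer wording. Purified knockout NK-lineage cells outgrow wild-type ones in IL-2 or IL-15, which makes their own responsiveness the likely explanation. But my wells will start with different mixtures, and knockout T cells could supply different cytokines. IL-2 from T cells is only a possible driver, and some dividing NK1.1+ cells could be NKT cells answering anti-CD3 directly.

My main claim concerns T cells, and equal total counts with a bulk readout would confound it whatever the mechanism. So the work goes as follows.

1. I set aside cells from each isolate before the violet dye, and use unseparated spleen to locate the NK population.
2. I apply Fc block and stain for viability, CD3, CD4, CD8, NK1.1 and CD122.
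3. Among live singlets, I tabulate CD3+ cells, CD3−CD4−CD8− cells and the NK1.1+ portion of both.
4. I seed the wanted T-cell number divided by the CD3+ fraction.
5. At 48 hours I repeat the stain and score division in CD4+ and CD8+ cells lacking NK1.1, as CD3 will have dimmed.

Gating cannot undo effects on neighboring cells. Substantial or uneven contamination therefore means comparing kit cells with purer ones at equal T-cell numbers, and claiming only what holds in both. I would try a CD4/CD8 sort first, because NK1.1 depletion loses NKT cells while missing NK1.1-negative precursors.

Should the expected pattern appear, I will write: "The greater division of NK1.1+ cells likely reflects stronger cytokine responsiveness of knockout NK-lineage cells, although starting composition and T-cell cytokines may contribute."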